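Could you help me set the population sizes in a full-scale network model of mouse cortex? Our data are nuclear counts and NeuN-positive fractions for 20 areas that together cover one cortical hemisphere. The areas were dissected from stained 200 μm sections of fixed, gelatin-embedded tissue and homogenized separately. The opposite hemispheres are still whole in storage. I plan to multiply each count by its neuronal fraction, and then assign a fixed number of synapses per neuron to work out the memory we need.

Your stored hemispheres should set the scale of the model. Sectioning and fine dissection can quietly remove around 25-30% of the nuclei, and your neuron numbers, synapse numbers and memory budget would all inherit that deficit.

First, dissect each stored cortex whole, matching the outer limits and white matter trimming of its partner, and count its nuclei. Next, divide that total by the same animal's 20-area sum to obtain F. Calculate neurons per area as raw count × F × NeuN-positive fraction, average across animals, and assign synapses from those means. Keep the raw counts and factors in the model documentation.

Before committing, see whether F is consistent between mice and whether the whole-cortex totals agree with independent counts using your boundaries. The scaling assumes that the two sides are equal and that all areas and cell types lose the same fraction.

For a provisional memory request, borrow F ≈ 1.4 and label it an estimate. That figure is only lightly supported, so budget across at least 1.25-1.6.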